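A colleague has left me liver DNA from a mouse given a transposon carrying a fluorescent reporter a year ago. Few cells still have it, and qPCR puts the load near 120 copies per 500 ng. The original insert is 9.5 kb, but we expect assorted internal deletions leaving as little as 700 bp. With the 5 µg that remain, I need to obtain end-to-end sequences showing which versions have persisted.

Breaking the main amplification into four ten-cycle rounds, each started with purified product and new reagents, is what I must get right. It should give a ligation library that still includes 9.5 kb inserts. On paper, gains of 1.9 and 1.5 imply a roughly 10,000-fold excess of short molecules after forty cycles. Those gains are guesses, however, and ignore the restarts, so they are no reason to sacrifice DNA to size selection.

At the bench, I begin with six separate 50 µl reactions containing 500 ng each, LongAmp Taq and outer primers. Being below 200 copies, I use six cycles, followed by 1.0× beads. Two cycles with nested primers then put a unique molecular identifier and a universal tail on each end. That cleanup takes 0.9× beads in a buffer that favors fragments over 1.5–2 kb.

Everything recovered goes into ten cycles with universal primers and a ten-minute extension at 65°C. **I bind the product to 1.0× beads, release it into 30 µl, and start the next round with 10 µl, until I have completed four rounds.**

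A gel should show bands throughout the range, with intensity tracking mass. For loading, fmol ≈ 1,515 × ng / mean length in bp, so 500 ng averaging 5 kb would be about 150 fmol.

My read filter must admit 700 bp. I sort reads by identifier pair, reject chimeric combinations, and seek around 15 reads per group. Because early copying gives one insert several tags, I collapse consensuses of similar size above 99.5% identity. A version counts as multiple copies only if separate reactions contain it.

I expect to see a little over a tenth of the input, without any guarantee of unbiased frequencies. Since the approach rests on experience with human proviral samples, I will pilot one mouse reaction and compare its deduplicated lengths with limiting-dilution products. Fractionation stays in reserve unless long inserts fail to appear.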